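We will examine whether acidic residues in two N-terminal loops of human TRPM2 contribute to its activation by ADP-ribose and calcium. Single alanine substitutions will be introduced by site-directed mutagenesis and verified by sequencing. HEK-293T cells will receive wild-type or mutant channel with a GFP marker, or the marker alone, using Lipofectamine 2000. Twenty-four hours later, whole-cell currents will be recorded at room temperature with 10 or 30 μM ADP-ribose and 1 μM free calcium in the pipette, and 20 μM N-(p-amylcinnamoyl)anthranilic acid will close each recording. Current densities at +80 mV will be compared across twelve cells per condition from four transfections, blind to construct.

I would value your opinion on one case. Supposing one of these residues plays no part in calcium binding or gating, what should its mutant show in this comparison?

Current density reflects the number of surface channels, their open probability and their conductance. Comparing mutant with wild type isolates activation only if the other two match. GFP identifies transfected cells and capacitance corrects for size, but neither corrects for a construct that folds or traffics poorly.

Could a residue irrelevant to gating still lower the current that way? It could, if it forms a structural salt bridge or caps a helix. Given the usual scatter among transfected cells, surface expression would probably need to fall by roughly a third to a half to show with twelve cells. Acidic loop residues are usually exposed and tolerate alanine, so a loss that large is the less likely outcome. These cytoplasmic loops are also unlikely to affect conductance.

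I would therefore expect the mutant to resemble wild type: large currents developing after break-in, comparable densities at +80 mV at both ADP-ribose concentrations, and block by the anthranilic acid, with little current in marker-only cells. The inference is weaker in reverse. If a mutant does give less current, check its surface expression by biotinylation and see whether higher calcium and ADP-ribose restore the response before assigning that residue a role in activation.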